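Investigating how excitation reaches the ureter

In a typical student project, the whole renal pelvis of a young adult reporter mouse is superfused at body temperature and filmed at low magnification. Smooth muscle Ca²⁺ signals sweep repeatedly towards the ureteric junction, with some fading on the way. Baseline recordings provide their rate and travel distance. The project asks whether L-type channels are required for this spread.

The tempting experiment is to add one standard L-type antagonist, but its outcome depends on the bottle chosen. Waves may travel normally in 1 µM nicardipine yet become invisible in the same concentration of isradipine. The former can miss Cav1.3, which has low dihydropyridine sensitivity, and the latter can also inhibit T-type channels.

Use four groups, therefore: one for each of these drugs, one for the T-type-selective compound TTA-A2, and one for solvent on the same schedule. Apply 1 nM, 10 nM, 100 nM, 1 µM and 10 µM, filming for five minutes after each ten-minute equilibration. Count waves at both ends, express every travel distance as a percentage of the recording's longest, and average by mouse. Watch for contractions even when fluorescence is flat.

Agreement between the dihydropyridines in suppressing waves at submicromolar doses favours an L-type requirement. An effect confined to isradipine establishes only isradipine sensitivity, while inhibition by TTA-A2 points to some T-type role. Continued waves leave L-type involvement open. Both explanations for the drugs' disagreement remain unproven, and testing them requires genetic tools such as cell-specific deletion.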